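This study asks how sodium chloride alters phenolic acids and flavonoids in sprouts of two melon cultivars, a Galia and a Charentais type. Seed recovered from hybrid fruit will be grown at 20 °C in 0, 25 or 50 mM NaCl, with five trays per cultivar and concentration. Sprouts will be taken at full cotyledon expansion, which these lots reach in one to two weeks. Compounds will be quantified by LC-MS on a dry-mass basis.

Each tray will supply two samples, an early and a late cohort, which will never be combined. Cohorts at an identical stage can differ more than the salt treatments and respond differently, so pooling could conceal effects or create them.

A preliminary germination of about 200 seeds per lot will confirm harvests near days 6 and 14, with one or two extra days under salt. Sowing will allow about 0.1 g of dry tissue from the smaller cohort. Overgrown sprouts will be counted and excluded. Samples will comprise the same organs and be counted, measured for shoot and root length, weighed, frozen and freeze-dried.

Every compound and class will be modeled as salt × cohort × cultivar, with a random tray intercept. Total phenolics alone could hide opposing shifts. Primary contrasts will compare salt with control within cohort and cultivar, accompanied by cohort dry-mass shares.

Because prior support is narrow, no direction of effect is assumed. Cohort differences will not be attributed specifically to germination speed, exposure time or genotype, which this design cannot distinguish.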